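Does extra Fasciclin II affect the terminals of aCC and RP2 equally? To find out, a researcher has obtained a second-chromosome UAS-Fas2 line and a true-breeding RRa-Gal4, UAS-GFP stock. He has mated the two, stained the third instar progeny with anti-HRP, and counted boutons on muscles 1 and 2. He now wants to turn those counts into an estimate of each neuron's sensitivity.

A change in bouton count arises when a neuron both expresses the effector and responds to it. As a rough model, change = expression × sensitivity. HRP reveals the terminal regardless, so an unchanged count cannot distinguish low expression from low sensitivity.

Expression depends on inheritance. Each larva here received one driver-GFP chromosome, D. By third instar, that dose detectably labels only aCC, on muscle 1, whereas two doses add RP2, on muscles 2, 9 and 10. RP2's expression term may therefore be near zero, leaving its sensitivity unknown. The present counts should be read as a test of aCC.

To raise that term, both parents must transmit D. Construct UAS-Fas2/UAS-Fas2; D/D with double balancers, mate it to D/D, and compare the progeny with D/D larvae lacking the effector. Count only boutons traceable to each labeled neuron.

GFP is an imperfect guide, because homozygosity also doubles the reporter, and laboratories disagree about the pattern. Check GFP, HRP and Fasciclin II staining in both cells before comparing their sensitivities.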